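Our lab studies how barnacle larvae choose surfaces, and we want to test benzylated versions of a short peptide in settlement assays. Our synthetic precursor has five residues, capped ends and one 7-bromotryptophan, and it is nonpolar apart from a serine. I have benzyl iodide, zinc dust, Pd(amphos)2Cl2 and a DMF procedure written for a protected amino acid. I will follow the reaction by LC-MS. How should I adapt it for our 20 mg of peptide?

The solvent is the part least likely to transfer. A protected amino acid dissolves readily in DMF, whereas a peptide like yours may remain partly solid, react sluggishly and shed its bromine. Test a little at working concentration, and if it dissolves poorly, use three volumes of anhydrous DMF to two of DMSO. Resist going to pure DMSO, which dissolves such peptides well but tends to yield less than the blend.

Degas the solution with argon for 30 minutes. Under argon, combine 4.4 equivalents of acid-activated, dried zinc with 10 mol% catalyst, then add solvent, four to six equivalents of iodide and finally the peptide. Purge, seal and stir vigorously for 24–48 hours at 40 °C.

Your serine should be tolerated, but 7-bromotryptophan reacts less readily than the 6-isomer, and the blends are unproven for it. Pilot both 3:2 and 3:1 first. Compare separate 220 nm areas for product, precursor and debrominated material (78 Da below the bromine-79 mass), and scale up whichever gives more product.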